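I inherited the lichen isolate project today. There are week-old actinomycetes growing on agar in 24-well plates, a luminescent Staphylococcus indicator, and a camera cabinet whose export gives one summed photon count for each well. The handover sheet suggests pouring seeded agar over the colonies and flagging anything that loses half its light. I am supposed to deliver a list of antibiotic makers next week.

A summed count makes this camera just another plate reader. With seeded agar, a slowly diffusing compound could leave a luminous ring at the wall, and I would score its maker negative. I'll suspend the indicator in broth instead.

Halving the light proves little, since competition can do that. I'll measure at 24 and 48 hours and flag only counts at or below the mean of indicator-free wells plus four standard deviations. These larger wells are unvalidated, so I'll run known positives and negatives first and inspect the pictures for rings.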